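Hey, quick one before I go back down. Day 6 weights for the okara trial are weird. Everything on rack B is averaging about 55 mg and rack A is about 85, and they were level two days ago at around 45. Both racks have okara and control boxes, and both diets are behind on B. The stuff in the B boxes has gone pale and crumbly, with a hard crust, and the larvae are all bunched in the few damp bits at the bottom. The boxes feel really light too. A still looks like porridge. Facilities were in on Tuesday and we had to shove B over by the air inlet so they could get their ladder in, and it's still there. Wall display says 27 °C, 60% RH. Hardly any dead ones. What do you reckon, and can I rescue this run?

Rack B has almost certainly dried out in the draught from the inlet, which the wall sensor won't see. The larvae have stalled because they can't feed on dry substrate, but with so few dead, most should resume growing.

Move B back now, or shield it from the airflow. Weigh a few boxes from each rack, matched by diet, as the difference is roughly the water lost. Break up the crust and gently mix in water at about 27 °C, half now and the rest in a few hours, until it feels like A with no pooling. Record what each box gets, and don't add extra feed.

The larvae should spread out within hours and be gaining by tomorrow or the day after. If not, compare substrate temperatures between racks, since the draught may have chilled them too. Leave a logger on B if you have one.

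The run is still usable because both diets are on both racks. Analyse rack as a block and check for a diet by rack interaction, since the diets may have dried differently. Expect B to finish a few days late, so harvest at the same stage, such as first prepupae, and take dry weights. If B stays behind or ranks the diets differently, use A as your main result and repeat for more replicates.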